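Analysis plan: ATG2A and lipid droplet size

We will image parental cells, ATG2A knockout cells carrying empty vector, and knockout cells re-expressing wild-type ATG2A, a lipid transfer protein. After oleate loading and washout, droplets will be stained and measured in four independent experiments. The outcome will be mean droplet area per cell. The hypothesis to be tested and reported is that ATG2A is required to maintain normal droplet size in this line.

Compare the three lines directly, using each experiment's mean as the replicate and testing knockout against both parental and rescued cells. A tethering assay is called for when failed rescue by a transfer-deficient ATG2A mutant is attributed to lost transfer, since such mutants are expected to tether poorly in vitro too. This design uses only wild type and assigns the effect to no particular activity, so nothing needs adding. If knockout alters droplet size and re-expression restores it, conclude that ATG2A is required.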